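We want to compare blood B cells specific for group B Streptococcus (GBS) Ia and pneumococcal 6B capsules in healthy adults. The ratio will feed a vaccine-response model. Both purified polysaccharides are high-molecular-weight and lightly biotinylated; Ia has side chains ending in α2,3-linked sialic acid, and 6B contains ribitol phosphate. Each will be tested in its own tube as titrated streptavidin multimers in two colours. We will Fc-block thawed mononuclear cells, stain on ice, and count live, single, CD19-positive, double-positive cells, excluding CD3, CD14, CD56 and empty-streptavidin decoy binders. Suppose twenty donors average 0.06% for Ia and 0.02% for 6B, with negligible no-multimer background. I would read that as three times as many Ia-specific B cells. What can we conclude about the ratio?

The ratio depends first on whether you have enough events. With 100,000 B cells per tube, you would count about 60 and 20 per donor, which is noisy individually but adequate across twenty donors. Two colours exclude most random staining, the decoy removes streptavidin binders, and your other exclusions remove most non-B cells.

Those controls do not show what the polysaccharide itself is binding to. A cell that recognizes it through another receptor will take up both colours, ignore the decoy and be absent from the no-multimer background. Here the two probes differ, because Ia carries terminal sialic acid and B cells express sialic-acid-binding Siglecs. CD22 strongly prefers α2,6 linkages, so it is an unlikely culprit, but others, including Siglec-10, can recognize α2,3 linkages. Cell-surface sialic acids partly mask these receptors, yet a multimer of long chains presents hundreds or thousands of ligands and can turn weak binding into stable staining. Neither Fc block nor ice prevents this, and 6B lacks the same ligand.

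Very little of this would be needed. Your entire difference is 0.04%, or one B cell in 2,500. A small subset with abundant or unmasked lectin could supply that, even after titration. This may not be happening, but your data cannot distinguish it from a true excess. Competition with unlabelled Ia would block both kinds of binding, while removing sialic acid could also destroy genuine antibody epitopes.

You could therefore conclude that three times as many B cells bind the Ia probe, but not yet that three times as many are Ia-specific. Before using the ratio in your model, sort single cells from both gates in a few donors, express their antibodies, and correct each frequency by the fraction that binds its capsule specifically.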